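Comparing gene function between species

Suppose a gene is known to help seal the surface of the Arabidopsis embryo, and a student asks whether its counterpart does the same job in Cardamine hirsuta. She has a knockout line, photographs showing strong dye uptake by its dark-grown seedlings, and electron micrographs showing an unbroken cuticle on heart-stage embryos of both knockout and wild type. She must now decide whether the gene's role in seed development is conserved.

Neither observation settles the question. A cuticle that looks unbroken can still be permeable, and a seedling can leak even though its barrier worked inside the seed. The appropriate test is to expose isolated embryos to dye.

Its success depends chiefly on stage. Wild-type Arabidopsis embryos remain permeable until about mid torpedo and tighten gradually thereafter, so an early comparison makes every genotype look leaky. This schedule should not be assumed for Cardamine. The student should mark opening flowers, stain a wild-type developmental series, and choose an age when embryos fill the seed, are still moist, and largely resist staining. Knockouts must reach the same stage, or slow development could pass for a faulty cuticle.

She then frees many embryos with fine forceps and transfers the undamaged ones to baskets. These receive one minute in 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween 20, followed by five water rinses. She scores the frequency and extent of colour against undyed controls, counting malformed embryos separately. Excess uptake in the knockout supports a conserved embryonic role, whereas normal exclusion points to a later failure.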